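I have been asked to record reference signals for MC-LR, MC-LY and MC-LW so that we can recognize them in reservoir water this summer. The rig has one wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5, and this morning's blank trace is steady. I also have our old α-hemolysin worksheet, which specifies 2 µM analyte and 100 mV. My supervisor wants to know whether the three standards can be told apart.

First I must cut the loading to 50 nM for MC-LR and at most 25 nM for MC-LY or MC-LW, measured as final cis concentrations. Aerolysin catches these peptides efficiently and can hold them for hundreds of milliseconds. The worksheet's dose would invite two-level blockades that often fail to clear, spoiling the signatures I need. I'll record all three at 160 mV, since the hydrophobic pair lingers too long at 100 mV. If counts look low, I'll read the raw trace. Stepping or sticking means I dilute and check the voltage, while clean events mean I record longer.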